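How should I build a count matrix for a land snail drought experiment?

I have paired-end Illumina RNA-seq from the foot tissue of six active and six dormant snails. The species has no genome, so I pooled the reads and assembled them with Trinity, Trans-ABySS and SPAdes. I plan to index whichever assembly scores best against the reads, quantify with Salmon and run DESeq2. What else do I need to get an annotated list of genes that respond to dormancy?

Best answer: Settle the reference first, because every count depends on it. Redundant contigs share out a gene's reads, and fragments annotate poorly.

Picking a score largely picks your assembly. RSEM-EVAL follows completeness and, despite its size penalty, tolerates heavy duplication and misassembly. TransRate favors lean, correct contigs but forgives fragmentation. Their rankings can be almost opposite. Labs report mixed results, including agreement, so check on your snails.

Filter all three assemblies at 200 bases and run both scores with identical reads. Run BUSCO, keeping single-copy, duplicated, fragmented and missing fractions separate. Discard candidates that are clearly short of complete BUSCOs or of known proteins covered almost entirely by one contig. Among similarly complete survivors, take the least redundant, judged by duplicated BUSCOs and TransRate's uncovered bases.

If only bloated candidates survive, cluster and reassess, even if RSEM-EVAL worsens. Inspect contigs matching unrelated proteins for chimeras. Then run Salmon, sum to genes with tximport and proceed to DESeq2. Report both scores and your trade-off. This rule is practical, but its effect on expression accuracy is untested.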